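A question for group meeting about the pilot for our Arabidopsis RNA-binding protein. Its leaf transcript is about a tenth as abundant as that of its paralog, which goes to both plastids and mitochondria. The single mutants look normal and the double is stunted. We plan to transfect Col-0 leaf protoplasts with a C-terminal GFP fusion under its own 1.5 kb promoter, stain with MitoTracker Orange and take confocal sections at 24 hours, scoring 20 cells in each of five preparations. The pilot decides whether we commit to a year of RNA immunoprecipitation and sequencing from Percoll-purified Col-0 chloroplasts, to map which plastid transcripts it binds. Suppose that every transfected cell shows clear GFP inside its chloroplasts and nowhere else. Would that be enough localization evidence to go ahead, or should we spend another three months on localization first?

The year of work requires that the protein be inside chloroplasts, so the issue is whether the fusion could get there when the native protein does not. A newly made precursor presents its N terminus to the import machinery, and a C-terminal GFP leaves that end free. GFP does not enter plastids unaided, so even a cleaved tag inside them would imply that targeting had occurred. Protoplasts take up many plasmid copies and may overexpress the fusion despite its own promoter, but saturated import would tend to leave signal in the cytosol or at the envelope, and would hardly produce clean internal labelling in every cell. Chlorophyll fluorescence is spectrally separable from GFP, and untransfected cells in the same fields provide a ready comparison. A hundred concordant cells from five preparations is ample sampling.

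The more tempting doubt comes from the paralog. It reaches both organelles, and the stunted double mutant suggests overlapping functions, so a weakly expressed partner might have a mitochondrial pool too faint to see. The images cannot exclude that. However, such a pool would not remove the protein from chloroplasts or invalidate its binding to plastid RNA, and it would be largely discarded on the Percoll gradient. It would matter for a claim of exclusive localization, or for attributing the stunting to plastids, but the proposed map needs neither. The genetics also fit a shared plastid function perfectly well.

The tenfold difference in transcript abundance bears more on the immunoprecipitation. In Col-0 chloroplasts, an antibody may encounter considerably more paralog than target, so modest cross-reactivity could contaminate the map, and recovery of the target could be low. Neither problem is established, and three more months of localization would resolve neither.

The result would be enough, and the project should go ahead, with high confidence in plastid localization. The first chloroplast preparation should include a small immunoprecipitation and immunoblot alongside the protein's own single mutant, to confirm that the native protein is recovered specifically before libraries are made.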